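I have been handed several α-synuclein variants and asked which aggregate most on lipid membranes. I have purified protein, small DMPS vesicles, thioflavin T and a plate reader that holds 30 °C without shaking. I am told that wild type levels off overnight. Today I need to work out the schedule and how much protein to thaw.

What catches my attention is that the only timing I have belongs to wild type. On DMPS, a slower variant may sit at baseline or on a temporary shelf for 200–300 h before reaching 50 times the wild-type brightness or more. A weekend run could give me the order backwards.

So I will book 600 h and collect no fewer than 400, reading every 20 minutes. That calls for foil seals, nonbinding plates and 0.01% azide. I also need headroom, so wild type should plateau below 1% of the detector's limit.

Fibrils can change while the dye signal holds still. I will take an initial circular dichroism spectrum and thaw enough for spectra and electron microscopy at 200, 400 and 600 h. Any late rise needs repeating with another preparation.

I will compare variants at several common times, and measure soluble protein if anyone wants yields, since brightness won't give them. These timings come from one laboratory, so my slowest variant must set the finish. Anything still flat gets reported as not detected by that hour.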